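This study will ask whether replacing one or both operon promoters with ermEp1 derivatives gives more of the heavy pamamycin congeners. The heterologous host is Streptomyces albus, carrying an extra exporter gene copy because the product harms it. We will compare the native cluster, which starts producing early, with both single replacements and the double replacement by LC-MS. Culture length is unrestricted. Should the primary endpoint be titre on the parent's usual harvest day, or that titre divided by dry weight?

Neither endpoint will be adopted until the production curves are known. In this kind of system, nominally constitutive promoters can postpone and lengthen production, for reasons not yet established. The parent's harvest day could therefore catch one strain at its peak and another partway up. Dividing by dry weight would leave that mismatch in place.

All four strains will be grown in triplicate from matched inocula. Individual congeners and biomass will be measured at 0, 12, 18, 24, 36, 48, 60, 72, 84 and 96 h, with further samples from cultures still accumulating product. Onset will be bracketed by the last negative and first positive samples. No direction of shift will be assumed.

Heavy congeners will be plotted separately from the total, because two strong promoters can enrich them while lowering overall output, and the full shift can require both replacements.

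The parent's harvest day will stand only if the time courses agree. Otherwise, our first comparison will use heavy-congener titre at each strain's own best harvest, reported with that time.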